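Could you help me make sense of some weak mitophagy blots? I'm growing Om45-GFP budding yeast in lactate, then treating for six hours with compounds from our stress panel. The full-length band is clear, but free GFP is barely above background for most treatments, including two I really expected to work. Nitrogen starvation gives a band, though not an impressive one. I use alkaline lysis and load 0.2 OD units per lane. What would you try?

I'd improve detection first, since even your positive control is weak. Only a small fraction of Om45-GFP normally gets processed in six hours. In order of likelihood:

1. You're loading too little. Try 0.5 to 1 OD unit, use 0.2 µm PVDF without overtransferring, and expose the 27 kDa region separately. Use an antibody proven in yeast processing assays, such as JL-8.

2. Induction is suboptimal. Grow in lactate for 12 to 16 hours to mid-log, wash twice, and starve in SD-N with 2% glucose, since staying in lactate suppresses mitophagy. That could also be limiting your treatments.

3. The compounds act slowly or not at all. Many stresses, including uncouplers, induce little mitophagy in yeast. Those that disrupt vacuolar acidity can also block processing, which would show up as reduced free GFP when added during starvation.

To separate these, reblot leftover lysate at the higher load, then compare vehicle, SD-N and your two favourites at 0, 6 and 24 hours. Include atg32Δ, and keep the time-matched vehicle because ageing lactate cultures induce mitophagy themselves. Quantify free GFP over total GFP from unsaturated exposures.

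If starvation becomes strong and the compounds stay blank, believe the negative for those conditions. If everything stays faint, switch to the more sensitive mito-Pho8Δ60 enzyme assay. Your lysis method should be fine.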